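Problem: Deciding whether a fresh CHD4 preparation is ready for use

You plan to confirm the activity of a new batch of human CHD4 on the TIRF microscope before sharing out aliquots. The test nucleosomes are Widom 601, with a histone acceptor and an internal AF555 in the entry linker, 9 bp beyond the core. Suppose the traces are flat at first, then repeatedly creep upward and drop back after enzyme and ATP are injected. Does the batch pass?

Those traces are not enough to pass it. On this substrate, CHD4 with no ATP generates rises of about half the size, and most rises reset with or without ATP. The entry dye also leaves sliding less complete.

Why does the signal reset? The dye may obstruct incoming DNA so that it slips back, but the enzyme could also be letting go, or strained DNA could be relaxing. These are possible explanations, and you do not need to choose among them to judge the batch.

Run three channels containing enzyme alone, enzyme with non-hydrolysable AMP-PNP, and enzyme with ATP. Only the additional rise in the third counts as hydrolysis-dependent activity.

Because outcomes vary from lab to lab, check the substrate as well. Slide matched nucleosomes with and without the entry dye, and visualise both on one native gel with the same stain. If only the labelled sample repeatedly slides poorly, the fault lies with the label.

Release the batch when it slides unlabelled nucleosomes and ATP lifts FRET beyond both controls.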